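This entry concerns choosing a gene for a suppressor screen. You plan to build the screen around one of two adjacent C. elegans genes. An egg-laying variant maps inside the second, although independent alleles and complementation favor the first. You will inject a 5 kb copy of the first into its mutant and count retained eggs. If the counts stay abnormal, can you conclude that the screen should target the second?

Before switching genes, compare one fosmid containing the untagged first gene and mapped interval against a wider overlapping pair. Match gene dose, total DNA and marker, and score at least three independent lines each. A short construct's failure cannot justify switching: exp-1 social behavior is rescued by a 70 kb pair, which also adds dose and other genes, but not effectively by either clone. Your locus might behave likewise. If only the pair rescues, check that disrupting your candidate abolishes rescue. If neither does, choose the screen's target by alleles and complementation.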